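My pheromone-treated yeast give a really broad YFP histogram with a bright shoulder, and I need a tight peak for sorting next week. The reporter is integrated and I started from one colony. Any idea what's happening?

The shoulder is most likely clumps, since pheromone makes yeast sticky. Plot YFP against pulse width and check a drop under the microscope.

1. If the bright events are clumps, sonicate briefly, resuspend in PBS with 2 to 5 mM EDTA, filter through 35 µm mesh and gate singlets.

2. If they are large shmoos, shorten induction to 90 to 120 minutes and use a narrow scatter gate, since bigger cells hold more YFP.

3. If similarly sized singlets still vary, suspect uneven induction. Use log-phase cells and saturating alpha-factor, about 100 nM for bar1 or 5 µM for BAR1.

Some spread is biological, so sort on a diagonal gate of YFP against scatter to avoid simply selecting big cells.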